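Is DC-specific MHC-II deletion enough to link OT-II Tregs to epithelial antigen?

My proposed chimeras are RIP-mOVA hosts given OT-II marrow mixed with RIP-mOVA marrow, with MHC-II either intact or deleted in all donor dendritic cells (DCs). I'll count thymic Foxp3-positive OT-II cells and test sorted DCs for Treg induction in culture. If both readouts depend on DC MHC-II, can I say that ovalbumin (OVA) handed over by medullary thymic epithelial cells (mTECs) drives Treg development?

The standard argument says that only mature mTECs make OVA, so presenting DCs must have received it. That premise is unsafe in RIP-mOVA, where regular RT-qPCR detects Ova in multiple medullary antigen-presenting subsets. Some of your donor DCs carry that transgene, and deleting MHC-II removes presentation of both acquired and self-made antigen.

Sort mature mTECs and the transgenic DC subsets from your chimeras. Assay Ova and an epithelial carryover marker, with nontransgenic and no-reverse-transcriptase controls. If only mTECs amplify, presenting DCs acquired their OVA, though that alone won't tell you from where.

If DCs amplify beyond carryover, the RNA could be noncoding antisense, but that is only a hypothesis. Try sense- and antisense-specific RT-qPCR with a no-primer reverse transcription control, plus sense Ova in situ hybridization with cell markers. A clear verdict isn't guaranteed.

With positive DCs, claim handover only after excluding sense expression. Otherwise, change the model. Use marrow lacking the OVA transgene or, if secreted OVA is acceptable, RIP-OVAhi, whose DCs lack detectable transcript.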